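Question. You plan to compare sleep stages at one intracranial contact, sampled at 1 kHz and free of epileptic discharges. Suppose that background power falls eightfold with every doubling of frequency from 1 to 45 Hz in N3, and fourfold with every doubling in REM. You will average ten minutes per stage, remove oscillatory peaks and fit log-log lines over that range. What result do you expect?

Model answer. Epileptic spikes are the obvious concern, but this contact has none.

A subtler issue is that the fit dictates a shape, and anything that shape cannot express leaks into the estimated parameters. Intracranial sleep spectra usually have a bend, or knee, which sits lower in N3. That steepens a fitted line even though the exponent beyond the bend hardly differs from REM's, making knee frequency the better outcome.

This requires curvature within the fitted range, however. Here each doubling reduces power by the same factor throughout, which defines a straight line on log-log axes. The slope has no bend to absorb.

Fit the lines as planned. Since 2³ = 8 and 2² = 4, expect exponents of 3 in N3 and 2 in REM, a real difference at this contact.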